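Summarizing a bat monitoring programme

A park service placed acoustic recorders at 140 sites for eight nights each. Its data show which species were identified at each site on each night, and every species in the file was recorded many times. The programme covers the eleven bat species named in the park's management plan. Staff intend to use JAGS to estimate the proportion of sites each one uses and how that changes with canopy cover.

An ordinary multispecies occupancy model suits these data. For each species and site, let presence be z ~ Bernoulli(ψ) and each night's record be y ~ Bernoulli(zp). Make logit(ψ) linear in canopy cover, and draw the species' coefficients from community distributions. Normal priors with SD near 2.25 are reasonable for the logit-scale community means.

Surveys this thorough can cause trouble when the aim is total richness. That task adds hypothetical unseen species, each with an inclusion indicator. In JAGS under a Beta(0.001, 1) inclusion prior, those indicators can nearly freeze when few or no species were missed, driving R-hat for the total beyond 1.5.

Here the management plan fixes the list at eleven. There is no unknown total and there are no inclusion indicators, so that difficulty cannot arise. Run several chains, check traces, effective sample sizes and R-hat in the normal way, and lengthen the run if necessary. Then report each bat's occupancy and canopy effect with credible intervals.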